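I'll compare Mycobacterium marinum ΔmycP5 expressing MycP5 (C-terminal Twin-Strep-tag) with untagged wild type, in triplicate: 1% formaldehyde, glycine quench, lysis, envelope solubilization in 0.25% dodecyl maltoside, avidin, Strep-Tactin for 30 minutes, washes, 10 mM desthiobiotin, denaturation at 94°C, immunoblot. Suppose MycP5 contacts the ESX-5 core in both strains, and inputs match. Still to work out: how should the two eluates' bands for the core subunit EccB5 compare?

Imagine we get matching inputs and a clean wild-type lane, yet no EccB5 in the tagged eluate. Where could we have lost it?

We might suspect capture, because formaldehyde can modify the lysine in each Strep motif or crosslink the tag to a neighbour. But it would have to disable most of the bait to erase the contrast. Modification during ordinary fixation is partial, we have two motifs, and Strep-Tactin capture generally tolerates this treatment. Reduced yield is more plausible than failure, and probing the eluate for MycP5 would show it. Avidin masks biotinylated proteins without appreciably binding the tag.

Could detergent separate MycP5 from the core? It could, but we crosslink before lysis, while the contact is intact, and we need only a fraction to survive for an immunoblot.

Finally, brief heating might leave some EccB5 crosslinked and running high. That would usually weaken the monomer band without removing it, and roughly 20 minutes at 94°C should reverse much of the crosslinking.

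So we expect a clear EccB5 band in the tagged MycP5 eluate, probably a modest fraction of the input, and little or none from wild type. The contact exists in both strains, but only tagged MycP5 brings EccB5 onto the resin.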